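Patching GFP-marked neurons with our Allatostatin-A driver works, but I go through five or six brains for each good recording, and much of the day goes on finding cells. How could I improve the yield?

My best bet is that the cells are hard to see in live tissue, so I'd start with a brighter label and a fixed target. In order, I would try these changes:

1. Use a strong reporter, such as 10x or 20xUAS-mCD8::GFP, or hexameric GFP for brighter somata. Two copies of driver and reporter also help, provided the cells stay healthy.
2. Map the pattern in a few stained brains, then choose one superficial cluster that suits your question and learn its landmarks.
3. Mount every brain identically, with that cluster facing up, and check the fluorescence before desheathing. Discard poor preparations immediately.
4. Open the sheath only over the target, using fine forceps or a little collagenase (about 0.5 mg/ml) from a broken pipette. Broad desheathing can pull somata away.
5. Locate the cell with brief fluorescence exposures, mark it on the monitor, and approach under infrared contrast to limit photodamage.

For a day or two, note where each brain fails. Cells that are dim from the outset point to the reporter, while cells that vanish after desheathing point to the dissection. If they're visible but won't seal, clean the soma with a saline-filled pipette and use fresh 6 to 9 MΩ electrodes.

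Should yield stay low, calcium imaging samples several cells per brain and may answer questions that don't need membrane voltage.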